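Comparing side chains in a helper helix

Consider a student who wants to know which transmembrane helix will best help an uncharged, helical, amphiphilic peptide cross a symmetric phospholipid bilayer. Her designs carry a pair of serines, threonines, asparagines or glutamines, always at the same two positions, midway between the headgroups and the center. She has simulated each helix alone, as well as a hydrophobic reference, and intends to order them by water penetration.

Such data arise because buried polar side chains draw water into the bilayer. Water misleads when designs differ in residue depth, since central residues aid crossing by depleting lipid tails while staying dry. Central tail beads must then be counted too. Here every pair occupies the same positions, so the student's plan is sound. She should average the water beads within 2.5 nm of the helix laterally and 2.0 nm of the midplane vertically, subtract the reference, and favor the largest excess. Because findings vary between laboratories, she should confirm her leaders with calculated barriers.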